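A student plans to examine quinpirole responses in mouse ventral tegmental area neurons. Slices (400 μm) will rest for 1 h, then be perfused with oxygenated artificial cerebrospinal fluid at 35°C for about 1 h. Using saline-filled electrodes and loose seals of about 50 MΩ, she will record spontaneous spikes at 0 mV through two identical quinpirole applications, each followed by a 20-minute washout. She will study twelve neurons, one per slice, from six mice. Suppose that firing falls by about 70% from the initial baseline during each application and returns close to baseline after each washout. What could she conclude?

Let's start with what this recording needs from the cell. Extracellular spike counting works best on neurons that fire steadily without synaptic drive, with nigral dopamine cells as the classic example. Many ventral tegmental neurons share that property, and ours are firing spontaneously. The loose seal leaves their cytoplasm intact, preserving G-protein signalling, and 0 mV refers to the pipette, so we aren't clamping the membrane there.

Could prolonged contact, seal drift or a deteriorating slice produce the fall? We would need a 70% loss of firing, or of spike detection, that arrived with the drug and reversed on washout, twice, across twelve cells. Drift can move a baseline, but it is very unlikely to follow that schedule. Recovery close to the initial rate also tells us that any cumulative rundown was small, and the matching second response argues against much lasting desensitisation.

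Now, what might we be borrowing from the substantia nigra that doesn't transfer? There, slow firing and quinpirole inhibition are fairly dependable signs of a dopamine neuron. The ventral tegmental area is more mixed, with some dopamine neurons responding weakly and some non-dopamine neurons being inhibited. That would matter if we assigned transmitter identity from the response, but it doesn't weaken the finding that these cells were inhibited. Likewise, with synapses intact, we haven't strictly located the receptors on the recorded cell.

So she can conclude that quinpirole, at this concentration, reversibly and repeatably suppresses spontaneous firing by about 70% in the sampled ventral tegmental neurons, with no evident loss of response after a 20-minute washout. D2-like receptor activation opening potassium channels is the likeliest explanation. Sulpiride blockade and tyrosine hydroxylase labelling would be needed only to extend the claim to confirmed receptor involvement and dopaminergic identity.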